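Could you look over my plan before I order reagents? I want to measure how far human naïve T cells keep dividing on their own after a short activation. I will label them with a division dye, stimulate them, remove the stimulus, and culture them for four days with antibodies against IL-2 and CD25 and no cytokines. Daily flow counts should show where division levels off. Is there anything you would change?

Your cells will spend four days blocked and without cytokine, and your answer depends on the last of those days. By then, deprivation will probably have killed too many for a trustworthy plateau.

Put IL-2 into the blocked cultures. Once you have washed twice and taken a baseline count, combine 31.6 U/mL recombinant human IL-2 with 5 µg/mL MQ1-17H12 and 1 µg/mL basiliximab. Exceeding the antibodies' capacity about threefold sounds self-defeating, but with CD25 blocked, the cells live longer without dividing longer.

At each harvest, calculate C_i = N_i/2^i from the absolute live count in generation i, then report the greatest value that Σ(i × C_i)/ΣC_i reaches.

Retain your original condition as a control, and include unsupplemented, antibody-free wells to see what secreted IL-2 does. The evidence for these amounts is limited to one laboratory, so try a small run first. Against your original condition, look for better late cohort totals, a comparable fall in Myc, and equal mean division number while both have adequate counts. Cut the dose if division increases.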